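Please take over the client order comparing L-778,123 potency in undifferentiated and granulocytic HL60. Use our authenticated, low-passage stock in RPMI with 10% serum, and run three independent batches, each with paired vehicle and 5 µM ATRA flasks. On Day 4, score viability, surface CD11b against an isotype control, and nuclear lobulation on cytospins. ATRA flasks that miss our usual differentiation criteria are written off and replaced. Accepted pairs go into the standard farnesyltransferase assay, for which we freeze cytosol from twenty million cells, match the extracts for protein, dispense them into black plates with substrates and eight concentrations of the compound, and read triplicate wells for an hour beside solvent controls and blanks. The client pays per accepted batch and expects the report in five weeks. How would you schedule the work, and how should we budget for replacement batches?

The cost of a failed differentiation falls on us, so I need to judge whether misses will be occasional or systematic. Authenticated, low-passage HL60 should respond well to 5 µM ATRA, with CD11b clearly raised by Day 4. Nuclei will probably be indented or partly lobed at that point, which would matter if we demanded mature neutrophils. But these are our usual criteria applied to our own stock, and I see no reason to expect repeated rejection.

Could the compound interfere with acceptance? Blocking prenylation might affect viability or nuclear shape in living cells, but L-778,123 only meets the extracts after scoring, so that worry falls away. ATRA will slow growth, yet twenty million cells is only a few tens of millilitres of culture. Differentiated cytosol may have different enzyme activity or background fluorescence per milligram, but each curve has its own solvent controls and blanks, and the hour of readings will show whether rates stay linear. Similar potency in both states is quite plausible, since the enzyme is the same, and would be a valid result to deliver.

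That leaves ordinary losses such as contamination or a marginal flask. Each would show by Day 4, before I spend assay reagents, and cost about a week. Because the flasks are paired, replacing one means replacing its vehicle partner too.

I'll run the order as written. Week one goes to expanding the stock, and I'll start three independent pairs on separate days across weeks two and three, scoring and freezing cytosol on each Day 4. Any replacement starts as soon as a pair fails. Plates run in week four, leaving week five for analysis and the report. I'll budget culture and scoring for four pairs against three paid batches, with assay reagents for three, and I think it more likely than not that the reserve goes unspent.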